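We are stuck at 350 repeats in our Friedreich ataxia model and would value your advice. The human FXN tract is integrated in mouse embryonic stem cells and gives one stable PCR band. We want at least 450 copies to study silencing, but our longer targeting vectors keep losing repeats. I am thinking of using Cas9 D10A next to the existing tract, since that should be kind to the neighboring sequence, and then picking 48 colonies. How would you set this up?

The most important change is to use wild-type Cas9. D10A can expand the C9orf72 repeat, but at FXN you could screen hundreds of nicked clones and find nothing. One adjacent double-strand break leaves most FXN tracts at their original length and adds roughly 100–240 copies in about 3% of clones, which would reach your target.

First, select a single guide cutting unique DNA about 15 bp outside the tract. Downstream works at FXN, but pilot each side if you can.

Next, preassemble about 120 pmol of Cas9 protein with 230 pmol of guide RNA, and electroporate it into two million cells without donor or drug selection. Set aside untreated cells to subclone as your baseline. Seed onto feeders, replate onto gelatin two days later, and pick ten days after the pulse.

Take 200–300 colonies, which should provide around six to ten expansions. Your 48 could easily contain none. The number needed for a 95% chance of one or more is ln(0.05)/ln(1−p), where p is the expansion frequency. That comes to about 100 at 3% and 300 at 1%.

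Screen with PCR spanning the repeat, always beside the parent. A failed reaction may mean a deleted primer site, so never score it as a longer allele. Send clones with larger bands for long-read sequencing to determine length, purity and mosaicism.

Finally, sequence both flanks, where small cut-site indels are likely. Freeze some cut but unexpanded siblings to control for any effect of those indels on silencing. If you want another round, make sure the guide site survives.

The 3% figure rests on little evidence and could plausibly be 1–10%, and nicks at other positions or on the other strand might work. Results elsewhere are mixed, so check the rate on your first plate and adjust your picking.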